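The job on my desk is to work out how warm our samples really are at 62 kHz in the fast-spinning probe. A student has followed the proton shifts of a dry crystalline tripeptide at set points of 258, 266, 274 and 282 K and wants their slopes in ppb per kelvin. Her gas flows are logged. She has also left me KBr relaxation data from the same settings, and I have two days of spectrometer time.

Her slopes depend on the temperature span, and relaxation alone can't secure it. Around 300 K, a 2% error in T1 means about 4 K, and friction may carry us past the relation's upper limit of roughly 296 K. T1 can land about 10 K from the KBr shift reading and stretch the span by half, taking a third off every slope. That can happen even when it mirrors the set points, because the sample's offset may change along the series. Above all, I need an independent thermometer.

1. I'll reproduce all four settings at 62 kHz with her logged flows, letting each equilibrate.

2. I'll measure the ⁷⁹Br T1 in seconds and find T in kelvin from T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.

3. In the same session I'll record the ⁷⁹Br shift in ppm, correct for field drift, and apply T = T_ref − (δ − δ_ref)/0.025. The reference pair comes from slow spinning at a known temperature.

4. Her dry sample offers no water signal to read against DSS, so I'll repeat the settings with neat methanol in a sealed rotor. The hydroxyl–methyl separation Δ in ppm gives T = 409.0 − 36.54Δ − 21.85Δ². This works from about 180 to 330 K, and field drift cancels.

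5. I'll compare absolute temperatures first and spans second, since either can agree without the other. If one KBr span is within about 1–2 K of methanol's, I'll adopt methanol without averaging in the outlier.

6. I'll state my choice and the discrepancies. If no pair agrees, she gets slopes on each scale and quotes the range.

Until then, her T1 axis is provisional. Findings differ among laboratories and the cause is unsettled, so I must test this probe and can't borrow a correction. I'll also note that external standards miss any radiofrequency heating specific to her peptide.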